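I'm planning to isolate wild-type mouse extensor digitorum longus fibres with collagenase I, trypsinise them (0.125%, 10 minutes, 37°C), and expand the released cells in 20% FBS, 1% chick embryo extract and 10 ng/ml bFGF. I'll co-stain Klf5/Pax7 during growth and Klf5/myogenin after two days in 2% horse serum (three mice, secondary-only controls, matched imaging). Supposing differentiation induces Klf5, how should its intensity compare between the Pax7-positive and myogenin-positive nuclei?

Cells released from isolated fibres should be mainly satellite cell progeny. In rich medium with bFGF, Pax7 marks the largely undifferentiated population, while myogenin after two days in horse serum marks cells that have entered differentiation.

Fibroblasts could carry over, multiply and express Klf5. However, they express neither Pax7 nor myogenin, so scoring only marker-positive nuclei excludes them. They would distort a whole-field average, but would have to be widely misidentified to affect this comparison.

The two states also overlap somewhat, since some myoblasts differentiate spontaneously during growth and some remain as reserve cells in low serum. The former generally lose Pax7 and the latter lack myogenin, so the markers remove most of this mixing. What remains could narrow the difference slightly but should not reverse it.

If differentiation induces Klf5, its background-corrected nuclear intensity should be higher in myogenin-positive nuclei at day two than in Pax7-positive nuclei during growth. The Pax7-positive nuclei should be weaker, though not necessarily negative, and individual cells may overlap while the average shifts upward in each mouse.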